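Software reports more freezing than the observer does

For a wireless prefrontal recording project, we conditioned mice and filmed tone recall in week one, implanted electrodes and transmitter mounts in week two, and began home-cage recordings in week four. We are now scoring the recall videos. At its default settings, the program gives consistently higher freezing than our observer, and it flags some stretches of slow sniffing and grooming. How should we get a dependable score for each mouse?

Recalibrate the motion threshold against your observer and score the videos normally. Human scoring would be an unsafe reference if the mice had worn transmitters during recall. A burdened mouse can rest its device on the floor or wall, leaving people as unsure as software about whether it is freezing. Your videos were made before surgery, so there was no load to support. The likely fault is a default threshold that lets small movements pass as stillness.

1. Select clips from several mice, covering baseline and tones, with both high and low freezing.
2. Have the observer mark periods with no movement except breathing, without seeing the program's output.
3. Lower the threshold until sniffing and grooming register as movement, while keeping it above breathing and video noise.
4. Require a minimum bout, such as one second, to exclude momentary pauses.
5. Check fresh clips for agreement in absolute freezing time, since a high correlation can conceal a constant overestimate.

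Apply the final settings to every video filmed under those conditions. Once you have seen that baseline freezing is low and tones increase it, report each animal's percentage.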